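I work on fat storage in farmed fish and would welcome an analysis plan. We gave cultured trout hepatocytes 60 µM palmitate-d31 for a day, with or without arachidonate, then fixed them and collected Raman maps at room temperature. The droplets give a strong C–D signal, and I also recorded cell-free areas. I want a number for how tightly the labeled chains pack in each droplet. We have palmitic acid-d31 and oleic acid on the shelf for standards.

The most important choice is the reference material, so order dipalmitoylphosphatidylcholine-d62 (DPPC-d62) and unlabeled dioleoylphosphatidylcholine (DOPC). Palmitate-loaded droplets can give a narrow band at low wavenumber that your two fatty acids fail to reproduce, probably because they mix incompletely. Adding enough oleic acid to make them liquid only gives you a disordered reference. Although droplets are mostly neutral lipid, the phospholipids can cover nearly the whole cellular range, with loaded droplets close to pure DPPC-d62.

1. Combine them in chloroform at x = DOPC/DPPC-d62 from 0 to 8, in steps of 0.5. Dry spots on calcium fluoride and record about ten positions per spot at room temperature.
2. Check that positions agree and that the series matches droplets from both treatments. Support for these references comes mainly from overlays with fixed HeLa cells, so this check is essential for trout. Set tolerances from your replicates.
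3. Crop the references to 2000–2300 cm⁻¹, remove the slope and normalize. Regress intensity on x at each wavenumber, using piecewise cubic Hermite polynomials with knots at 0, 2, 4, 6 and 8, to obtain y(x).
4. Mask weak pixels. Fit the rest by least squares to αy(x) + βb + γν + δ, where b is your cell-free spectrum, ν is wavenumber, and α and β are nonnegative.
5. Examine residuals, particularly at x = 0. Report droplets peaking below pure DPPC-d62 as out of range, because the fit probably exaggerates their disorder.
6. If you want gauche/trans ratios, simulate matching bilayers by molecular dynamics and fit the palmitoyl values to p + rxⁿ/(q + xⁿ). This assumes that conformation dominates band shape. The curve levels off near 0.4, so differences at high x mean little.

Report x as an index of order in fixed cells at room temperature. It does not measure composition or viscosity, and work at the fish's own temperature would need fresh validation.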